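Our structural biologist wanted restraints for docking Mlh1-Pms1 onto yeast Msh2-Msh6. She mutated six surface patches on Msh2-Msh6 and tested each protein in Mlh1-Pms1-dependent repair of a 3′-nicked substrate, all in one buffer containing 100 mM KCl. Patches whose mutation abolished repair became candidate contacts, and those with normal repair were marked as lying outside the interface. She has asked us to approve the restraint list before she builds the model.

The exclusions are the weak part of this list. A patch could help recruit or activate Mlh1-Pms1 and still tolerate mutation at 100 mM KCl, even in fully endonuclease-dependent repair. Forbidding contact there could make the software discard the correct model.

Before docking, she should retest every apparently harmless mutation alongside wild type at 100 and 140 mM KCl. These must be final concentrations, found by adding up the salt from every component, protein stocks included. Repair and direct nicking should share the same two values, with Exo1, RPA and polymerase withheld for nicking. There is too little evidence to treat 140 mM as a fixed threshold, so she should check wild type there and back off if it falters.

For each condition, she should subtract background and express the mutant as a fraction of wild type over at least three experiments. Any patch whose fraction shrinks with salt returns to the candidate list, although salt sensitivity does not prove direct contact. The others should serve only as soft exclusions, and only after the mutations also prove harmless in yeast.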